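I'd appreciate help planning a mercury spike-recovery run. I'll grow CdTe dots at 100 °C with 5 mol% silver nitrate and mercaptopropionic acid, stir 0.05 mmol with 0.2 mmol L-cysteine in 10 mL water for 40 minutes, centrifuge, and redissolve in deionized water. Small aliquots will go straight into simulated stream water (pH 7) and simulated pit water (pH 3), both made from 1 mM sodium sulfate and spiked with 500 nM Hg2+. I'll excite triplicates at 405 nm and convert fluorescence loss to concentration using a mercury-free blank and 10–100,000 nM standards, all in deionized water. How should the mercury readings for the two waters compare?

The calibration assigns every loss of fluorescence to mercury, so it transfers only if the dots are otherwise equally bright in each water. Silver doping affects emission and mercury response, but is common to all tubes. Sodium sulfate at 1 mM gives an ionic strength of only 3 mM, binds mercury weakly and does not absorb at 405 nm, so it should matter little. Centrifugation may recover the dots incompletely and carry over free cysteine, which binds mercury, but using one stock largely shares these effects between samples and standards.

Mercaptopropionic acid and cysteine also make the surface sensitive to acid. Their thiolates passivate surface cadmium, while their carboxylates help keep the dots dispersed. At pH 3, mercaptopropionate is mostly neutralized, cysteine offers little net charge, and protonation loosens the thiolates. The resulting surface traps, aggregation and etching all reduce emission without any mercury.

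Redissolving in deionized water leaves almost no buffering against this. The pit water contains about 1 mM acid, 2,000 times the mercury concentration, which a small aliquot is unlikely to neutralize. The broad calibration then magnifies the error. As a rough illustration, if the response is spread logarithmically over four decades, an extra loss of 20–25% of the blank signal reads as tenfold more mercury. Acid quenching could easily exceed that.

The pit water should therefore read much higher than the stream water, with apparent recovery far above 100% and possibly off scale. The stream water should read comparatively near 500 nM, although slightly acidic deionized standards could cause some offset. Run an unspiked blank of each water to expose the false signal, and bring samples and standards to pH 7–7.5 in the same dilute buffer before adding the dots. Blank subtraction alone will not rescue dots that have already lost most of their emission.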